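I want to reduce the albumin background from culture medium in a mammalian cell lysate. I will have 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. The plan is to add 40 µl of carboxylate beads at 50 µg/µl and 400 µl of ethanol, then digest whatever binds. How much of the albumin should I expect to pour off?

This separation relies on one component keeping its distinctive solubility throughout a harsh treatment. Differences that depend on folded structure tend to fade when everything is unfolded, so a protein's reputation is weak evidence of what it will do afterwards.

Native albumin does withstand considerable ethanol, and its negative charge might seem to keep it off carboxylate. Yours, however, will be denatured and sitting in about 63% ethanol, which probably weakens the hold of SDS and aggregates it with everything else. You would label the digest as depleted while it still held nearly all of its albumin.

Expect to pour off a tenth or less. Your recipe is an efficient SP3 cleanup: at pH 6.0 it captures over 90% of even pure albumin, and cell proteins bind well too. You can confirm this by running equal proportions of input and supernatant on a gel, where the supernatant should show only a faint albumin band. Remove the medium by rinsing the intact cells thoroughly before lysis, then use your bead recipe, at the same pH, to collect total protein and remove the detergents.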